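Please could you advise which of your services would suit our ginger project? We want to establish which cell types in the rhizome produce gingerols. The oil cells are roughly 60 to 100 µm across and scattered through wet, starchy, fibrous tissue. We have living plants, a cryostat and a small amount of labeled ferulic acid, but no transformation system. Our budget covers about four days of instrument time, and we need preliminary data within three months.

We would recommend laser microdissection with targeted LC-MS/MS, supported by a small feeding experiment. Your oil cells are large enough to collect individually, and no transformation is needed. Because the cells that store gingerols may not be the ones that make them, we would plan the work as follows.

1. Spend the first three weeks optimizing sections on your cryostat. Freeze young rhizome in carboxymethylcellulose and try 30 to 50 µm sections at about minus 20 °C. Avoid OCT, which contaminates spectra, and solvent fixation, which dissolves gingerols. Freeze-dry on membrane slides and check that the yellow oil stays in place.

2. Allow a day and a half for microdissection. Start with 50 to 100 oil cells per sample, plus matched areas of adjacent parenchyma, distant parenchyma and vascular bundles, from three plants. The adjacent tissue helps reveal smearing.

3. Pilot the feeding on thin, fresh slices in a small volume of roughly 0.1 to 0.5 mM labeled ferulic acid, sampling at 2, 8 and 24 hours. Use half a day of LC-MS to check bulk extracts before any microdissection, since much of the label may enter cell walls. If incorporation is strong, dissect the earliest well-labeled time point.

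4. Use one day to measure 6-, 8- and 10-gingerol and their labeled forms in the collected cells, leaving one day for repeats.

Within three months, you can reasonably expect to know where gingerols accumulate. Labeling at cell level is less certain, so freeze matching tissue for qPCR or in situ hybridization of candidate pathway genes, which would provide independent evidence of synthesis.

MALDI imaging at around 20 µm is the better choice if you mainly want a map across the rhizome, although oil spreading and weaker quantification make it riskier. If sectioning proves difficult, we would sample oil cells from fresh slices with a microcapillary.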